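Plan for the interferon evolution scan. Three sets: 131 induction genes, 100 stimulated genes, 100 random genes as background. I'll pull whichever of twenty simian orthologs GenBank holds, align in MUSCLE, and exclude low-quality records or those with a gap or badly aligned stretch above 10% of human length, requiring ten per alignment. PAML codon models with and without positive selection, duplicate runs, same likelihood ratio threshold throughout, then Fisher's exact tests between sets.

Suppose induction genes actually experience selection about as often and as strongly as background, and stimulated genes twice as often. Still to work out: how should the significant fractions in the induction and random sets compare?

Equal selection gives equal significant fractions only if the test has similar power in both sets, so I'd look first at species coverage. Immune genes attract targeted sequencing, which could give your induction alignments more orthologs than the random ones. However, most simian coding sequences in GenBank come from genome annotation, which covers both classes alike, and your floor of ten removes the weakest alignments. Power also depends largely on total branch length, so an extra macaque adds little once apes, Old World monkeys and New World monkeys are represented. To matter, one set would need to sit near ten species and the other near twenty, or routinely lack a deep lineage. Nothing in your procedure makes that likely.

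The genes could also differ in length or in residual alignment error. Longer genes offer more sites, and short misannotated stretches can pass your 10% filter and mimic selection. But both sets are broad mixtures of proteins drawn from the same assemblies and filtered identically, so these effects should mostly cancel. For scale, if roughly 15% of genes were significant, the sampling error on the difference would be about five percentage points. A bias would need to approach ten points to produce a significant contrast by itself, and I'd expect less.

You should therefore see similar significant fractions in the induction and random sets, with Fisher's test most likely nonsignificant, while the stimulated set runs higher. Use the genes surviving your filters as the denominators.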